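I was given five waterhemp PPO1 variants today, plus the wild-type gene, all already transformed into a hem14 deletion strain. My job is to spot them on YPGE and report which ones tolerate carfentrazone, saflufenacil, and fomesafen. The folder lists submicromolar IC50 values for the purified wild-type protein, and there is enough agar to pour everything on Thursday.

One batch dosed near those values could leave everything growing, since cells may need several hundredfold more. I'll pour two, acidifying after autoclaving and cooling. Saflufenacil works better at pH 3, where I'll start at 500 µM. Carfentrazone prefers pH 6, starting at 100 µM. Neither is a proven optimum for my strains, so wild type goes first, through doubling doses at both pH values. Variants follow wherever it barely grows but its solvent control thrives. If fomesafen never stops wild type, I'll write "uninformative" and test the proteins directly.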